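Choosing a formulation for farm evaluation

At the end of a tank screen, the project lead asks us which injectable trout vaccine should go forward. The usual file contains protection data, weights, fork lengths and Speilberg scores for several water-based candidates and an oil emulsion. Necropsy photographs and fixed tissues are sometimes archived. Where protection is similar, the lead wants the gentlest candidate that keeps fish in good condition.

Do not rank candidates on the existing scores alone. The Speilberg scale mainly measures adhesions and admits pigmentation only at grades 5–6. Rainbow trout can be pigmented without adhesions, even after unadjuvanted bacterin, so the apparent winner may simply cause unrecorded reactions.

1. Relabel low scores as "adhesions absent or minimal on this date." State that pigment, fluid and microscopic lesions were not separately assessed, so that nobody reads them as negative.
2. Grade pigmentation and adhesions separately wherever photographs allow (0 none, 1 single, 2 moderate, 3 extensive). This can separate tied candidates. The fat beneath the injection site must be visible, because pigment usually lies there.
3. Seek records of distension, fluid and vaccine residue before crediting good condition. All the scores miss fluid, and it raises K = 100 × weight (g) / fork length (cm)³.
4. Section the injection site with fat, anterior kidney, spleen, liver and heart, since normal appearance does not exclude lesions. Hematoxylin and eosin shows inflammation and necrosis, while martius scarlet blue colors fibrin red. Fibrin inside vessels suggests thrombosis, although a vaccine cause remains unproven.
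5. Compare with uninjected and buffer-injected fish from the same date, because both pigment and fibrin can occur without vaccine. Use antigen alone and the oil benchmark to judge each adjuvant's contribution.
6. Analyze early and late samples separately, using Kruskal–Wallis and Dunn's tests on each score. Rankings may reverse, as bacterin pigment can fade while oil pigment builds. These trends are weakly established, so confirm them in our fish.
7. Present affected/examined counts for every finding with the recommendation. Keep findings separate, because the welfare cost of small spots is unknown.

If the archive cannot support these steps, mark the choice as provisional and retest the finalists at three and ten weeks at 15 °C.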